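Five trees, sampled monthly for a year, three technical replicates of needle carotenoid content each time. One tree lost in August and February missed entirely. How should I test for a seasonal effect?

Average the three technical replicates for each tree and date, then fit a mixed model with season as a fixed effect and tree as a random intercept. The replicates only tell you about assay precision, so you have five biological units and roughly 50 observations. Keep the lost tree's earlier data and leave February empty. A mixed model copes with both gaps, whereas ordinary repeated-measures ANOVA would discard that whole tree.

For the main test I'd describe season with a sine and cosine pair, which spends only two degrees of freedom. In R, with lmerTest loaded and month numbered by the calendar, create s = sin(2*pi*month/12) and c = cos(2*pi*month/12), then fit lmer(log(carotenoid) ~ s + c + (1|tree)). Test the two terms jointly against the model without them, using the Kenward-Roger F test from KRmodcomp in pbkrtest, which behaves well in small samples. Report the amplitude and peak timing with confidence intervals, bearing in mind that a late winter peak will be poorly located without February.

If you expect an abrupt change, such as a rapid spring decline, use month as a factor instead. That assumes no shape and lets you get monthly means and a few planned contrasts from emmeans. Should the tree variance come out as zero or the fit give trouble, an ordinary linear model with tree as a fixed block will give much the same answer.

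Plot each tree's trajectory and check the residuals. If successive months are correlated, refit in nlme with corCAR1, using actual elapsed time so that the February gap is respected. Also rerun without the lost tree, particularly if it was ailing beforehand.

Check your denominator too, because spring starch accumulation dilutes carotenoids per gram of dry mass, and a switch to new needles can mimic a seasonal change. With one year's data, the conclusion applies to that year, and showing a recurring cycle would take a second.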